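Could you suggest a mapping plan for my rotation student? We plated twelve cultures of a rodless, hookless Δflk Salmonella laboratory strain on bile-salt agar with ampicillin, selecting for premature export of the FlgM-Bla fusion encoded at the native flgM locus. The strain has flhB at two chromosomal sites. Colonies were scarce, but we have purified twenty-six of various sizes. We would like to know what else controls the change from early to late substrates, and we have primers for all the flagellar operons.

Most people would begin by sequencing flagellar regulators, but that could leave about half the collection unexplained. Duplicating flhB hides the common recessive mutants and exposes rare prl alleles of secY, which send unaltered, signal-less FlgM-Bla through Sec.

Have your student transduce a fliP deletion into every isolate first, including the small ones. Those that stay resistant need secY sequenced and a check for deletions joining the flgA signal peptide to the reporter.

For the others, read fliQ, then fliP and fliR. Partial damage to this pore can turn late export on. Confirm that resistance is lost both when fliK is deleted and, in a separate derivative, when flk is restored. Needing FliK does not imply a structure for it to measure, since slow passage probably gives it time to act on FlhB. That slowing has only been inferred.

Next, measure ampicillin MICs with FlgE-Bla and FliK-Bla in rodless derivatives, expecting reductions for most pore alleles. Finally, cover any recurring recessive allele with its wild-type gene and reselect.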